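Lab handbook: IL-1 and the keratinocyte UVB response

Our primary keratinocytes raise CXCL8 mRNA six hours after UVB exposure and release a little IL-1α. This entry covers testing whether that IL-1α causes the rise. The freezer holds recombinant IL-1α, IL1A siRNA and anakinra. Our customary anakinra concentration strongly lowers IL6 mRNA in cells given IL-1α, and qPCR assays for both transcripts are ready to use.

1. Dilute IL-1α serially and measure both transcripts at six hours, continuing below 1 pg/ml if needed to reach CXCL8's baseline. CXCL8 may saturate far earlier than IL6, so suppressing IL6 cannot validate the anakinra dose.

2. Calculate residual ligand as L/(1 + B/K), using the IL-1α concentration L, anakinra concentration B and its dissociation constant K. Aim for the bottom of the CXCL8 curve, because anywhere on its plateau leaves induction intact.

3. Titrate anakinra against IL-1α that fully induces CXCL8 and covers plausible endogenous exposure. Adopt a nontoxic concentration that returns CXCL8 itself to near baseline. This step is what makes a negative result meaningful.

4. Run sham, UVB and IL-1α, each with and without anakinra, so that every experiment verifies blockade.

5. Knock down IL1A and assay its protein in lysate and medium, since much stays cell-associated and a remnant could sustain CXCL8.

6. Infer receptor independence only if UVB induction persists while IL-1α induction of CXCL8 is blocked. If that control fails, record that an IL-1 contribution cannot be excluded.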